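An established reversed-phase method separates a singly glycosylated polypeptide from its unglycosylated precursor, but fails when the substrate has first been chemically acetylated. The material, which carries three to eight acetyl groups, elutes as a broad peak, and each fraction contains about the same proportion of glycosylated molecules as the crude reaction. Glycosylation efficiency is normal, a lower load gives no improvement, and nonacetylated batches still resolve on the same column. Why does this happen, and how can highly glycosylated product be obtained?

Acetylation heterogeneity is almost certainly masking the separation. Each acetyl group increases retention, and variation in number and position spreads the peak far beyond the sugar's small shift. Glycosylated, heavily acetylated molecules therefore coelute with unglycosylated, lightly acetylated ones, which a shallower gradient is unlikely to fix.

The solution is to change the order:

1. Glycosylate the nonacetylated polypeptide.
2. Isolate the glycoform with the established method.
3. Acetylate it under mild, amine-selective conditions, such as NHS-acetate at pH 7.5 to 8.
4. Desalt and check by mass spectrometry, removing any O-acetyl groups with hydroxylamine.

If acetylation must come first, drive it to completion where full modification is acceptable, or capture the product through its sugar using a suitable lectin.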